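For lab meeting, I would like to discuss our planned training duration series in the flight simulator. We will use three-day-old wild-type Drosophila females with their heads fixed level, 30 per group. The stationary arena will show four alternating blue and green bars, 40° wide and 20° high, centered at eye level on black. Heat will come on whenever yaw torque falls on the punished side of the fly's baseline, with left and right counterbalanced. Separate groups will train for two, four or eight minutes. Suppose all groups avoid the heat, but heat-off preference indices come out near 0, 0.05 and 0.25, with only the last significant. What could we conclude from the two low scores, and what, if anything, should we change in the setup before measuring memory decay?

Do the low scores mean that the flies learned nothing? I would not go that far. Avoidance shows that they sense the heat and can control it, but escaping ongoing heat need not leave a lasting preference. The heat-off test measures what persists, and a weak or fleeting memory could be lost in its average. With 30 flies per group, the confidence intervals determine how much remains possible. A duration effect also needs a direct comparison between groups, since one significant result beside two nonsignificant ones does not establish a difference.

Could the bars be too small, or badly placed, for the colors to be learned? That would matter if color predicted heat. Here the arena is stationary and the head is fixed, so the view is the same during punished and safe torque. The fly's own action is the only predictor, which also rules out a competing color association.

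Could attraction to a bar, or a turning bias, create the scores? Either might add scatter, but punishment is defined around each fly's baseline and its side is counterbalanced, so a fixed bias should cancel. Fatigue likewise has no reason to favor the assigned safe side.

Is the heat too weak? I see no sign of that, because every group avoids it and eight minutes produces a preference. Needing more practice to retain a motor bias than to escape heat is entirely plausible.

What would I tell the lab, then? Two and four minutes produced no detectable retained preference under these conditions, most likely because that is too little training. I would leave the setup unchanged and measure decay after eight minutes of training, with separate flies for each delay. I am fairly confident in that choice and expect a decline from about 0.25, although these data cannot predict how fast.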